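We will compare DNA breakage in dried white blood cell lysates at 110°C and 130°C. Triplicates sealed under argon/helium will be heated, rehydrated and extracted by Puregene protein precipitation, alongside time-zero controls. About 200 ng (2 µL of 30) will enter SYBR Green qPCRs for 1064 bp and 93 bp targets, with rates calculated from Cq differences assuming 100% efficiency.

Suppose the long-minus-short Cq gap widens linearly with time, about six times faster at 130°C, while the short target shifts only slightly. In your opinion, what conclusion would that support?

Random damage at a rate k per nucleotide leaves a fraction exp(−kLt) of templates of length L intact. The long-minus-short Cq gap should therefore grow linearly, with k equal to its slope multiplied by ln 2 and divided by the 971-nucleotide length difference. The short target should shift by only about a tenth of the gap's increase. The supposed results fit this pattern, and differences in DNA recovery largely cancel because both targets come from the same extract.

Inhibitors from blood, lysis solution or heating could delay amplification, particularly of the longer product. Constant carryover, however, produces an offset that the time-zero controls remove. To mimic these results, an inhibitor would have to form during heating, survive purification, delay the long target linearly with time and almost spare the short one. That is unlikely for purified white cell DNA, whereas strand damage predicts the pattern directly.

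The assumed efficiency matters slightly. If the long target amplifies at 90%, the absolute rates would be overestimated by roughly 8%, but the same factor applies at both temperatures and cancels from their ratio.

The assay also counts polymerase-blocking lesions, such as abasic sites, along with existing breaks. These may be a meaningful share of the total, although many become breaks during heating and cycling. This makes the rate an effective breakage rate without undermining the temperature comparison.

The results would support the conclusion that DNA in these dried lysates, under inert gas, accumulates breaks or equivalent blocking lesions at an approximately constant rate, about six times faster at 130°C than at 110°C. Each cycle of widening represents about 0.7 lesions per 1,000 nucleotides. Assuming Arrhenius behaviour, the ratio implies an apparent activation energy of roughly 115 kJ/mol, although two temperatures alone would not justify extrapolating to room-temperature storage.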